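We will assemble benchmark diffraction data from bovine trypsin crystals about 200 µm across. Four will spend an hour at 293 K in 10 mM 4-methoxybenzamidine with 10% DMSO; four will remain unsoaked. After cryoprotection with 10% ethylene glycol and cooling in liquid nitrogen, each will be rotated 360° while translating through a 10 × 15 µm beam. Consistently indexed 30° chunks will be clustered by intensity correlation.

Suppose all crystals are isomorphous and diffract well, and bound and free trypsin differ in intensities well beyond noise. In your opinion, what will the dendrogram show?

The obvious expectation is two main branches, one for soaked and one for unsoaked crystals, because ligand binding is the main systematic difference and its signal exceeds the noise.

Incomplete soaking could undo this, since a microbeam samples different regions and chunks from an empty core would resemble free trypsin. That would require the inhibitor to take an hour or more to reach the centre. With a rough diffusion coefficient of 10⁻⁶ cm²/s in the solvent channels, a small molecule covers 100 µm in a minute or two. Binding slows the front, because sites in the crystal are at a few tens of millimolar against 10 mM ligand, but only severalfold. An hour is ample, and 10 mM is far above the micromolar-range dissociation constants typical of benzamidines. A brief cryoprotectant dip should remove little from the interior.

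The straightforward expectation holds. The dendrogram should split into two clean clusters of about 48 chunks each, inhibitor-bound and ligand-free, with only minor subgrouping by crystal or rotation range.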